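Swap certain outer domains of the fly receptor Robo1, and it resists cleavage. Its relative Robo3, given that swap, is still cut in cultured cells, and loses a partner that brings it to the surface. Weak signalling could be wrongly blamed on blocked cleavage.

Similarly, a drug that stops the kinase S6K1 also raises the kinase's own phosphorylation, possibly depleting a form with a noncatalytic job. Its effects therefore needn't reflect lost catalysis. Both tools change more than their users intend.

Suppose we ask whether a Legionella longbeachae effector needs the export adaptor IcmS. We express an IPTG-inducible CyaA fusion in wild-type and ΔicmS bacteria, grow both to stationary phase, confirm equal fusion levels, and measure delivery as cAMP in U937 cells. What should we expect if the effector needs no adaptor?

We are removing a component to test one job, so anything else it supports will be counted too. Like Robo3's partner binding, the exporter itself could suffer. In L. pneumophila, ΔicmS cells degrade its coupling protein, DotL, on entering stationary phase, and even adaptor-independent export falls. That is only a suspicion in longbeachae, but expect possible false dependence.

Matching growth phase cannot correct a loss confined to the mutant. Blot both strains hourly for DotL, and confirm that growing wild-type cells export, as pneumophila does. Include an adaptor-independent control, which should be delivered equally. Then induce in early exponential phase for about 2.5 hours, and harvest in late exponential phase, before DotL declines.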